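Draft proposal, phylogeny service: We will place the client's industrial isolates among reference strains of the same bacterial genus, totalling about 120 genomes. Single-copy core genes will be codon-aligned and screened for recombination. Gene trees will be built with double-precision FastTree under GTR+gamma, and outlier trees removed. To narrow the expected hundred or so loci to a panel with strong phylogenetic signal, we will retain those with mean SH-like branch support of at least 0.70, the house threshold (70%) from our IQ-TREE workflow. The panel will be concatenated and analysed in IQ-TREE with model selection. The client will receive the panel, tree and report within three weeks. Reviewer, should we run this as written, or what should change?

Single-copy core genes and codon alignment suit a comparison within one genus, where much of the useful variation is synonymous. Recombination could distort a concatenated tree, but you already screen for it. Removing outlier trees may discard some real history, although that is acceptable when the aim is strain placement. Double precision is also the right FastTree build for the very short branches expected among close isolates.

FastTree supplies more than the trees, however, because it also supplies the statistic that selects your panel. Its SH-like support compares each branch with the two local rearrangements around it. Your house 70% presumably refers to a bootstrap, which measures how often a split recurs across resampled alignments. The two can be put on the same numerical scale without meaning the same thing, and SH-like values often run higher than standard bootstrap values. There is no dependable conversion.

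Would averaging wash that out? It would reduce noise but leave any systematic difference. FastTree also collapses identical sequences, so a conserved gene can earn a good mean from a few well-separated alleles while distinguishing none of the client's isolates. Suppose those effects lifted even mediocre genes above 0.70. The pipeline would run cleanly and the concatenated tree could look well supported, yet the promised panel would be little more than the input list. Both effects point towards that leniency, though they cannot tell us its size. That part has been measured experimentally: among close bacterial relatives, FastTree can pass around nine loci in ten at this cutoff, where IQ-TREE keeps about half. The gap appears even against IQ-TREE's similarly named SH-aLRT, so the worry holds if that is your house statistic. The evidence is narrow, and your proportions may differ.

Nor does the schedule require the shortcut. IQ-TREE's fast mode should handle a hundred genes in hours on a multicore server.

Change the gene-tree step, because FastTree's higher supports risk leaving the panel almost unfiltered. Use IQ-TREE with model selection, fast search and 1,000 SH-aLRT replicates, and retain loci averaging at least 70%. Check the fraction retained before calling the panel strong, and keep the rest as written.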